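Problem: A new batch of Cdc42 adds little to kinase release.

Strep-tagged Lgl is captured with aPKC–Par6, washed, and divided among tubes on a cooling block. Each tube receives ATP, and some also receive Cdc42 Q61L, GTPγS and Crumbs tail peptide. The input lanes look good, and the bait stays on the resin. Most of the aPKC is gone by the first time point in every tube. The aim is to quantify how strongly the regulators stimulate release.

Likely cause: The Cdc42 may be fine. In cells, the stalled kinase probably holds ADP, whose slow exit the regulators seem to promote. Most isolated complexes act as if that site is vacant, so ATP alone frees about 80% within minutes, even in the cold.

Remedy: Restore the ADP-bound state before starting.

1. Suspend the washed resin in 20 mM Tris pH 7.4, 150 mM NaCl, 10 mM MgCl2 and 10 µM ADP at 16 °C. As an unverified starting point, allow 10–15 minutes and keep the ADP present.
2. Remove a zero sample. Add 1.4 µM Cdc42 Q61L, 100 µM GTPγS and 100 µM peptide, then 100 µM ATP without delay. Long, warm exposure to the regulators dislodges kinase even without ATP.
3. Sample over 15 minutes at 16 °C, separating and washing the resin promptly. Compare the initial decline in kinase/bait signal against ATP alone.

Check: Occupancy is inferred from kinetics and may vary between preparations, so run ATP alone on loaded and unloaded resin. If loaded resin still shows a fast drop, load for longer or raise the ADP.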